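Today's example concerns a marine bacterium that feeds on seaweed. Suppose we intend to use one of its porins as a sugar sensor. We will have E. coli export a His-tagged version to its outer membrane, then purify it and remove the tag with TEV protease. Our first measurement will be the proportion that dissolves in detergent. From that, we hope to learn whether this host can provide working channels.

Think about what an insoluble band can tell you. It shows that the protein failed to dissolve after everything you did to it. In a conventional porin preparation, that includes using sarkosyl to remove the inner membrane before adding the extracting detergent.

For the Campylobacter porin MOMP, this history matters greatly. From its own organism, it dissolves in octyl-POE after mild sarkosyl treatment. From E. coli, after sarkosyl, it resists octyl-POE, LDAO and SB3-14. You might conclude that none of it folded. But apply 1% SB3-14 or 5% Elugent straight to total membranes and much more comes out. With Elugent, you obtain trimers of native structure and conductance.

We cannot assume that our marine protein behaves identically, but direct extraction is the sensible opening move. We choose Elugent because it supports TEV cleavage.

First, homogenise the untreated membranes in 5% (v/v) Elugent, 150 mM NaCl and 20 mM Tris-HCl pH 8.0, and rotate them overnight at 4 °C. Second, centrifuge at 100,000 × g for an hour. This is where we measure the soluble proportion. Third, dilute the supernatant fourfold, to 1.25% Elugent, and cycle it over nickel overnight at 4 °C. Fourth, wash in 0.25% Elugent with 30 mM imidazole, and increase imidazole to 250 mM for elution. Fifth, add 1 mg of His-tagged TEV and dialyse overnight at room temperature against buffer with 10 mM imidazole. Finally, recover the flow-through from another nickel pass and gel-filter it into 0.45% (w/v) C8E4.

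Because this is a different porin, run a small check alongside. Expose half a membrane aliquot to sarkosyl and half to buffer, then extract the two pellets in the same way. Blot equal shares of all fractions, the sarkosyl wash included, to see where the protein goes. Commit the main batch to direct extraction, and test its channels before passing judgement on the host.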